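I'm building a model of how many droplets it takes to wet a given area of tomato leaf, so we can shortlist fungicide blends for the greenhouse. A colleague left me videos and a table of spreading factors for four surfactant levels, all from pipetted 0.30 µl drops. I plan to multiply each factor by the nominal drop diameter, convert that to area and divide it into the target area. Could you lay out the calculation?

First recover the real footprints, using each drop's own imaged diameter in place of the nominal one. The spreading factor is β = D/D₀, so only the original D₀ returns the true spread diameter D. Pipetted surfactant drops can contain air, more often in stronger blends, and this raises D₀ and lowers β. Your conversion would carry that error forward. For a drop that is one-quarter air, it would understate area by about a sixth and overstate the droplets needed by about a fifth, possibly eliminating your best blend.

1. Retrieve D₀ from the videos and calculate D = βD₀ and A = πD²/4. Better still, trace A directly if there are overhead views. Use one time after settling throughout. Where the original measurements cannot be recovered, the ratio alone will not do.
2. Confirm that the blends shared a release height as well as a liquid volume.
3. Calculate the liquid-equivalent diameter, Dₗ = (6V/π)^(1/3), which is 0.831 mm for your drops.
4. Search the frames before contact for bubbles. Flag drops that exceed Dₗ by more than surfactant-free controls vary, filming such controls if necessary. Their estimated air fraction is 1 − (Dₗ/D₀)³. Weigh a batch if drops are large but apparently free of air.
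5. Chart D₀, bubble frequency, A and β by surfactant level. Be wary of β wherever it drops as D₀ grows.
6. Rank the blends by mean A and note the gain between levels. Divide the target area by mean A for an idealised count that ignores overlap. If the model requires a spread ratio, supply √(4A/π)/Dₗ.
7. Run it again with bubble-free drops alone, because bursting bubbles can spread liquid farther.

The evidence behind this concern is qualitative and covers one surfactant and one plant. If your imaged diameters match Dₗ, your original conversion is fine. Either way, test the shortlist with the greenhouse sprayer, since nozzle droplets, retention and disease control may rank differently.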